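A rule learned in one setting makes every other setting look like home. Take TEV protease, which cuts a short protein sequence. Test-tube rules say that it tolerates methionine just after the cut. Inside cells, beside a folded domain, that substitution can nearly abolish cutting, probably because access is already poor. The rule had easy conditions built into it.

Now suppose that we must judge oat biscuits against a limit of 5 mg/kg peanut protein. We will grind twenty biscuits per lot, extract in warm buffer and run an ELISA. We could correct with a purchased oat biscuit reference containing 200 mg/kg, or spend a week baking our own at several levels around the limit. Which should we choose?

The purchased reference is our test tube, and the trace sample our cell: we would learn a rate in one regime and trust it in another. The link is one of logic, not chemistry. We do know that egg recovery from cookies can fall from about 80% to 35–40% as the content drops to a few mg/kg, though nobody has established why. If peanut does likewise, we would report half and pass bad lots.

So spend the week, because recovery needs measuring where the decision falls. Put peanut into the dough to give 0, 2.5, 5, 10 and 25 mg/kg protein after baking. Extract each repeatedly alongside the samples, and divide reading by true content. Unless those recoveries are flat, interpolate between adjacent references.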